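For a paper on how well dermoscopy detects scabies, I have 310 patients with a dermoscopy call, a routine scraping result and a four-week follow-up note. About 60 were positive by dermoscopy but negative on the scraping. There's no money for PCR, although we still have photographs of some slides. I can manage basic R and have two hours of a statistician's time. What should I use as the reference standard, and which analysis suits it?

I'd use a composite reference that excludes dermoscopy, counting patients as cases if scraping showed mites, eggs, faecal pellets or clear mite or eggshell fragments, or if follow-up convincingly supported scabies. Scraping alone misses many infestations, so plenty of your 60 may be true positives.

Ask the slide readers how they handled fragments, since cut mites and hatched shells can be the only evidence and may pass as debris. If they weren't reliably counted and you can't reread the slides, say so, and describe negatives as "no mites, eggs or faecal pellets recorded".

Write the rules first, then have two clinicians, blinded to dermoscopy, classify all 310 as confirmed, probable, not scabies or indeterminate. Reviewing only the discordant patients would inflate accuracy. Useful evidence includes new lesions in untreated patients, affected contacts, an alternative diagnosis and treatment response, although itch can outlast cure by four weeks. Use the photographs only as a spot check, including for fragments, since they cover selected fields.

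Report sensitivity and specificity with Wilson 95% intervals, using binom.confint in R's binom package. Repeat against scraping alone, then with indeterminates counted each way. Follow STARD, and state whether dermoscopy guided scraping or treatment, since either can flatter it.

If the notes are too thin, fall back on Bayesian latent class analysis with informative priors, including near-perfect scraping specificity. I wouldn't lead with it, because both tests depend on mite burden and the results will lean heavily on your assumptions.

Spend one statistician hour on the rules before adjudication and the other checking results. Try the rules on 20 notes beforehand to see whether they're usable.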